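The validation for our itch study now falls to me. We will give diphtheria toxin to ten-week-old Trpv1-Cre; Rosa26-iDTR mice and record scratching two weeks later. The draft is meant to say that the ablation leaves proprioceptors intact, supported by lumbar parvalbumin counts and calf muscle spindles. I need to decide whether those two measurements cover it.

They don't. Trpv1-Cre recombines embryonically in some back muscle proprioceptors, which lumbar counts and calf spindles can miss. Adult dosing is no safeguard, because the receptor stays on in that lineage. Adults need their own map, so I'll examine ten-week-old Ai14 crosses for labeled parvalbumin neurons at thoracic and lumbar levels, and labeled VGLUT1 boutons in both motor columns. Given labeling, I'll start by comparing erector spinae endings, median column boutons and T6-T9 counts with treated Cre-negative littermates. The sensitivity of those counts is unproven, so the endings and boutons must also support any sentence about sparing.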